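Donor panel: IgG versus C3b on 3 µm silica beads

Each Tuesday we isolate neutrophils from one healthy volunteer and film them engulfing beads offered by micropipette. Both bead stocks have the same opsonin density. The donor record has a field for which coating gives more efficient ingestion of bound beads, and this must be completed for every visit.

1. Shake cells with Atto647-oligonucleotide beads, staying below the uptake plateau. Use the films only for mechanics, because pipette delivery can hide C3b's poorer internalization in suspension.
2. Split on ice, adding buffer or complementary BlackBerry Quencher strand (1 µM final) to extinguish outside beads. Fix after ten minutes.
3. Measure background-subtracted mean fluorescence of all neutrophils by cytometry, quenched (Q) and unquenched (U), because counting positive cells overlooks uneaten beads.
4. Rank coatings by (Q/U − r)/(1 − r), the fraction inside. The free beads' quenched-to-unquenched ratio, r, corrects for leftover signal.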